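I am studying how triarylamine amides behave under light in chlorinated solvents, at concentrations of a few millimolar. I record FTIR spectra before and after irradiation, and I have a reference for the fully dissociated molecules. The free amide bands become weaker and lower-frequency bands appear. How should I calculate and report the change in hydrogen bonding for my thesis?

Free N–H absorbance falls through oxidation as well as bonding. Radical cations at a few percent can perturb several times that share of molecules, probably through mixed-valence aggregation, so subtracting them is inadequate.

Divide each free N–H area by the reference area at equivalent concentration and path, then subtract from one. Present the dark result as an estimate, and the irradiated result and increase as upper bounds.

Bands around 3200 and 1566 cm⁻¹ suggest oxidation, but evidence is sparse, so verify that they track EPR. Conclude assembly only when scattering supports growth at 3290 and 1655 cm⁻¹ exceeding a dark control.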